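How many viral genomes found an infection in one plant cell? Biologists estimate this by supplying red and green versions and counting cells that show both. Assume evenly matched colours when they aren't, and the shortage of mixed cells masquerades as fewer founders. A calculation will distort its answer to accommodate its premise.

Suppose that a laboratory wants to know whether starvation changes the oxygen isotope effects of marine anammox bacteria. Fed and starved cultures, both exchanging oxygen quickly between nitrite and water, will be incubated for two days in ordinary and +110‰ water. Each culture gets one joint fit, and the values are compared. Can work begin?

The premise here, like the even colours, is that the model describes exchange correctly. The isotope effects, like the founder count, must make up any shortfall. Limited evidence shows that they can drift by several per mil with the water's label, probably because some exchange is missed. If starvation alters exchange, unequal biases could pass for a change in enzyme chemistry.

Colour shares can be estimated directly, whereas no complete repair is known for this model. The laboratory should therefore give each culture four waters, unlabelled, +25, +55 and +110‰, in triplicate, and fit bottles one by one. Every estimate, even the comparatively precise combined term for nitrate, should be plotted against the label before any pooling. If there is drift, compare cultures at each level and count it as uncertainty in the starvation effect.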